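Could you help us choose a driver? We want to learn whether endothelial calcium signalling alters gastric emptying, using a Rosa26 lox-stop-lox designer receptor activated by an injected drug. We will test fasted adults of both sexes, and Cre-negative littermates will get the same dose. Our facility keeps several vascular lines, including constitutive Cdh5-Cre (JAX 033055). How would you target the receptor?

The usual concern is that the drug has effects of its own, but your dosed littermates cover that. I would look harder at trusting one promoter to define the responding cells throughout an animal. A reputation for specificity extends only to the tissues someone examined, and any other marked cells have their effects credited to the target. Immunologists meet this with CD14, which they use to discard monocytes but which, in human liver, also removes real T cells.

Your Cdh5-Cre strain recombines in nearly all nodose and dorsal root sensory neurons, probably because the promoter is briefly active in their embryonic precursors. Nodose neurons supply the stomach, so your drug could trigger a vagal reflex that you would call endothelial.

I would start with Tie2-Cre (JAX 008863). It spares dorsal root neurons, though it also targets blood lineages and its nodose pattern needs checking. Section both ganglia from several untreated adults, and stain for the receptor, NeuN and CD31. Don't substitute sympathetic stellate ganglia, whose neurons are negative even with Cdh5-Cre. Then repeat any effect with the same allele and a second driver, such as adult-induced Cdh5-CreERT2, after verifying that its vessels are positive and its neurons negative.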